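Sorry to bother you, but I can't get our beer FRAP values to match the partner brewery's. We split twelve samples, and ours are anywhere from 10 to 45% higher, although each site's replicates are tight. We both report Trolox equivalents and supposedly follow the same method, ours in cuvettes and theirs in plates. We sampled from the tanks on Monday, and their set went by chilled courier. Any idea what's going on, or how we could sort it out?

My best bet is different reaction timing or temperature. Beer keeps developing FRAP colour long after Trolox finishes, so calibration won't cancel the difference, and the gap varies by beer.

1. Have both sites read three beers at exactly 4, 10 and 30 minutes at 37 °C, using identical dilutions and reagent ratios. Prewarm the reagent, because plates heat slowly. If results converge, adopt one read time.
2. Oxidation in transit could lower their values. Compare fresh and courier-returned samples in your lab. If they differ, ship full, airtight bottles and assay on the same day.
3. Haze or bubbles could raise yours. Degas, centrifuge and subtract beer blanks identically.

If a gap remains, swap Trolox stocks to check calibration, and use one site for direct comparisons meanwhile.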